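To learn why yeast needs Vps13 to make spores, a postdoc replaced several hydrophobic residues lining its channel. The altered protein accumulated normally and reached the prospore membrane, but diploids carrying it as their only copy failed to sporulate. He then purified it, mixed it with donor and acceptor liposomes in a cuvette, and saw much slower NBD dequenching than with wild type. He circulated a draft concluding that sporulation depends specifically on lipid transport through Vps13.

The cuvette result seems to close the argument, but dequenching depends on bringing liposomes together as well as on passing lipid between them. A protein that had merely become a poor tether could give slow dequenching, reach the prospore membrane and still fail to support spores. Every observation in the draft fits that alternative.

Unless tethering has already been measured for this allele, he should use his remaining protein to compare it with wild type in a bead assay. One membrane population goes on the beads, a fluorescent population stays in solution, and captured fluorescence reports tethering. He should retain the lipids, vesicle sizes and partners used in the cuvette, include beads without protein, and test concentrations low enough to avoid saturation. The precedent, from ATG2A mutants, is slight and unquantified, so his allele may well pass.

If it does, the conclusion is supported. Until then, the draft should say that the channel residues are needed for more than recruitment, and that the contributions of transport and tethering have not been separated.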